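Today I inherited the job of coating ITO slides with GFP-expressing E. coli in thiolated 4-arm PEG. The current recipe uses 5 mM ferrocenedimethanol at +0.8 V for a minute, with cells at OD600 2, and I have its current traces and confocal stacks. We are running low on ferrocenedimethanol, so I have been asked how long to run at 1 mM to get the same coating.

I could match the charge, but that won't match the gel. Live cells probably reduce the oxidized mediator, which then carries current without crosslinking PEG. Below about 2 mM, I should expect little growth even at this modest cell density. Extra time helps only once oxidant supply outruns that loss. I'll keep making slides at 5 mM and, since the threshold is approximate, test 1, 2, 3 and 5 mM with cells for 10–120 s. I'll plot thickness against Q = ∫I dt for each. Wherever the curve stays flat, I need more mediator.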